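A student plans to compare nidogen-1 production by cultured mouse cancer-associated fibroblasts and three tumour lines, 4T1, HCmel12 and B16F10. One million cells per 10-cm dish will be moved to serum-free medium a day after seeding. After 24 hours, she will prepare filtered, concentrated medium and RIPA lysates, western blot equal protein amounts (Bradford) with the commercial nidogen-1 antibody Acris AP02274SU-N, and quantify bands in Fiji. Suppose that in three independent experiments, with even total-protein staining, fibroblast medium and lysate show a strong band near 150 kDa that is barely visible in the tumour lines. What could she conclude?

The obvious reading is that the fibroblasts make and secrete much more nidogen-1 than the three tumour lines. The band is at the expected size, it recurs in three independent experiments, and even total-protein staining excludes unequal loading. Its weakness in both tumour fractions also shows that those cells are not simply retaining the protein or exporting it all.

This reading would be undone if the antibody were recognising a different fibroblast protein. That protein would have to bind the antibody strongly, run near 150 kDa, appear in the medium as well as the cells, and be scarce in all three tumour lines. The most natural candidate, the related nidogen-2, usually runs higher, at roughly 180 to 200 kDa. Meanwhile, nidogen-1 is a secreted basement membrane protein made largely by mesenchymal cells such as fibroblasts, so it accounts for every feature of the blot. Cross-reaction would require several coincidences, and nothing here points to them.

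The straightforward interpretation therefore holds. She can report the Fiji intensities normalised to total protein for each experiment, treating any fold difference as approximate because the tumour bands are close to background. Under these serum-free culture conditions, the cancer-associated fibroblasts contain and release substantially more nidogen-1, per unit of protein, than 4T1, HCmel12 or B16F10 cells.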